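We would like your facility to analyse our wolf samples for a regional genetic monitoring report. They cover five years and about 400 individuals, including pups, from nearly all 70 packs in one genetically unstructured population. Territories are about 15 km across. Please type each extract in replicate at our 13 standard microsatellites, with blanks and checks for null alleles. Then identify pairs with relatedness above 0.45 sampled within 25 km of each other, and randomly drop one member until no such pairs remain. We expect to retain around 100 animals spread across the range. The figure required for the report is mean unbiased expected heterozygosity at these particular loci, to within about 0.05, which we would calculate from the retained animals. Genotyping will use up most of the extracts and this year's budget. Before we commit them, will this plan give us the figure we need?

Expected heterozygosity depends only on allele frequencies, so the plan succeeds if the retained wolves represent those frequencies well. Sampling nearly all 70 packs gives excellent coverage, and the absence of structure removes the concern about pooling distinct populations. Five years is roughly one wolf generation, allowing little drift in a population this size. Replicates, blanks and null allele checks address the main genotyping errors.

The step needing most thought is the removal of three quarters of the animals. Relatedness estimated from 13 microsatellites is noisy, so a threshold of 0.45 will miss some close relatives and catch some unrelated pairs. Because the same loci determine both removal and the final figure, the filter also favours genetically dissimilar animals and could raise heterozygosity. With territories 15 km across, however, the 25 km limit confines comparisons mainly to packmates and neighbours. Those discarded will largely carry parental alleles also present in relatives who remain, the choice within each pair is random, and survivors will span the range. Some rare alleles will disappear, which would matter for an allele count, but they contribute very little to heterozygosity. A shift of around 0.01 is plausible, whereas 0.05 would require substantial, consistent changes in common alleles across many loci.

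Precision is also comfortable. One hundred animals provide 200 gene copies per locus. For typically variable microsatellites, that gives a standard error of about 0.02 per locus and under 0.01 for the mean. Variation among loci would add uncertainty to a genome-wide estimate, but the report concerns these particular 13.

Although the extracts can be spent only once, the filtering happens after all 400 animals have been typed. Every genotype therefore remains available, and the choice of threshold commits no additional material or money.

The plan is very likely to deliver the required figure within 0.05, with room for both sampling error and a small filtering bias. Genotyping should proceed as proposed, and the report can use the value from the retained animals.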